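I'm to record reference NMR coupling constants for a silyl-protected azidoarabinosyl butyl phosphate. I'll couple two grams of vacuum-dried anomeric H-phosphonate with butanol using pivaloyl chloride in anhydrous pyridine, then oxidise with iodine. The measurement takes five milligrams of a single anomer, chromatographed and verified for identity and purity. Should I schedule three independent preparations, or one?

Moisture is the obvious worry, but both sugar and solvent will be dry.

What catches my eye is a delicate intermediate surrounded by solvent. At such an excess, even a feeble reactant can consume much of a batch. Here pyridine may well displace the activated anomeric phosphorus group, giving an N-glycosyl pyridinium salt. If yield mattered, I would use hindered 2,6-lutidine in both stages and allow a day for coupling.

To mislead me, though, that loss would have to change what I measure or leave too little to measure. The salt is a different compound, excluded by purification. Surviving diester has the same coupling constants however much sugar went astray, and even a 1% yield would suffice. I'll schedule one preparation, in pyridine as usual.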